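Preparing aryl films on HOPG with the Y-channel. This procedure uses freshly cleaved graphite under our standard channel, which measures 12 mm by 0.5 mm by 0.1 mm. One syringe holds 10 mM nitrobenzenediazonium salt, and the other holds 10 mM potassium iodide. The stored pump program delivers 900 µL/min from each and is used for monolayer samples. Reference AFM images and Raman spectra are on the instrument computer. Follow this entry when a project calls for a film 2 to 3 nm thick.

1. Set each pump to 90 µL/min for the first sample. Mean residence equals volume over combined flow, so 0.6 µL at 180 µL/min gives 0.2 seconds. Do not go straight to the lowest setting. The reaction releases iodine, a very fast aryl radical trap, and by about one second of residence a short run may again give just a monolayer.

2. Make further samples at 30 and 270 µL/min per pump, running all three for five minutes. This is the key step, because the peak cannot be predicted from the fast side alone. If an outer setting gives the most film, test beyond it. When there is no time for this, stay with the best flow already measured.

3. Keep that flow and run longer to reach the target. The surface then receives more radicals from a solution of unchanged composition. Growth slows sharply after the first minute, so budget minutes to an hour for 2 nm and roughly two hours for 3 nm.

4. When an unbroken film is the priority, use 18 µL/min per pump for an hour. Long exposure at this one-second residence favors a compact layer.

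5. Take AFM heights at the same distance from the junction and side wall, because thickness varies with position. Confirm that 1 nm steps are resolved, and scratch down to graphite if there are too few holes. Do not rank thickness by Raman D/G, which reflects only bonding to the graphite.

6. Record heights along and across the track. A crest followed by downstream thinning suggests radical loss, so avoid reducing the flow further. Less film on the iodide side is normal.

7. For simulations, include radical generation, surface attachment, iodine formation and trapping. Apply no-slip walls and read concentrations at the floor, where liquid moves slowest. Fit the attachment and iodine formation constants to height profiles, and validate against a separate flow.

The exact optimum is not established, and the iodine explanation depends partly on a fitted model. Recheck the three flows after changing channel or concentration. Other activators need not show this peak unless a byproduct consumes the radicals.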